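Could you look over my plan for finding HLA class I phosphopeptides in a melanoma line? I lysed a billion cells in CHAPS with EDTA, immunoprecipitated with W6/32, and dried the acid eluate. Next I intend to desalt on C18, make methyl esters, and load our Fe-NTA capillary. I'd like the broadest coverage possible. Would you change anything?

Your most valuable change is replacing C18 with a hydrophilic interaction (HILIC) tip. C18 can concentrate ion-suppressing detergent and polymers while letting your most polar ligands go.

First, though, remove DNA that could obstruct the capillary. Incubate the residue with 5 U Benzonase in 100 µL of 20 mM Tris, pH 8, and 2 mM MgCl₂ for an hour at 37 °C, then dry it. Histones may remain, so next time digest during lysis, allowing for EDTA binding magnesium.

Equilibrate 10 µL polyhydroxyethyl aspartamide with 90% acetonitrile/20 mM ammonium formate, pH 3. Take your sample up in 10 µL of 200 mM ammonium formate, followed by 90 µL acetonitrile. Load, rinse with 100 µL equilibration solvent, and collect two 100 µL elutions in 50% acetonitrile/0.2% acetic acid.

Dry thoroughly, then esterify twice in the hood with 80 µL anhydrous 3 M methanolic HCl. Allow just 15 minutes each time to minimize side reactions.

The evidence favoring HILIC is thin and concerns total HLA peptides, so try both cleanups on a split aliquot if you can spare one.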